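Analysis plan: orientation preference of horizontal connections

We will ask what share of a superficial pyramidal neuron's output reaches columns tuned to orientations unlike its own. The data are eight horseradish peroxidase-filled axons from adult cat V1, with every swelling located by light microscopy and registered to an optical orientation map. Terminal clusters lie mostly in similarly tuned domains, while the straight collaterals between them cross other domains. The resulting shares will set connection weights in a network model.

Each swelling will be labelled as belonging to a cluster or a linking segment before orientation binning. Cluster boutons are almost always synaptic, but only about half of linking swellings are, the remainder having mitochondria and no vesicles. Because links cross the dissimilar domains, equal weighting would exaggerate cross-orientation output.

For each orientation bin, estimated synapses will equal cluster swellings + 0.55 × linking swellings, regardless of myelination. Shares will be calculated by dividing by the cell's corrected total. Swelling sizes and the inclusion threshold will be reported.

We will rerun the shares and the model with linking factors of 0.4 and 0.7, and flag any conclusion that changes. The factor has a narrow empirical base and could lie outside these bounds. Tissue permitting, we will check it by complete serial electron microscopy of preselected swellings spanning all sizes, both compartments and several cells. The fraction of all sampled swellings showing vesicles and a postsynaptic density will be compared between cells before pooling.

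The model will apply no additional reduction to the strength of individual linking synapses.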